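A fly larva's muscle can respond more weakly to each packet of neurotransmitter simply because it contains Gal4, the tool used to turn on added genes. The mechanism is unknown. Comparison with wild-type larvae pins this change on the added gene. In general, a baseline that lacks the supporting machinery lets that machinery's effects masquerade as the activity being tested.

Keep this in mind when approving reagents.

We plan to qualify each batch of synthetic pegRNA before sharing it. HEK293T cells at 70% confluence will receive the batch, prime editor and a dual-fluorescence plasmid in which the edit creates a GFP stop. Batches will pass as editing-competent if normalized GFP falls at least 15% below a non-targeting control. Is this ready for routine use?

The non-targeting well is our wild-type larva, and nickase recruited to GFP is our Gal4. A batch with a damaged template could still recruit it, so we risk approving RNA that barely edits.

Revise the test first. A targeted nickase can diminish reporter protein without any edit, and unchanged mRNA does not rule this out.

1. Transfect matched groups with editor plus non-targeting guide, editor plus the batch, and Cas9 H840A nickase lacking reverse transcriptase plus that same batch.
2. Collect fluorescence readings and DNA at about 48 hours.
3. Record background as 1 − (nickase signal/non-targeting signal).
4. Deep-sequence the target, and pass batches on the percentage of aligned reads carrying exactly the intended edit.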